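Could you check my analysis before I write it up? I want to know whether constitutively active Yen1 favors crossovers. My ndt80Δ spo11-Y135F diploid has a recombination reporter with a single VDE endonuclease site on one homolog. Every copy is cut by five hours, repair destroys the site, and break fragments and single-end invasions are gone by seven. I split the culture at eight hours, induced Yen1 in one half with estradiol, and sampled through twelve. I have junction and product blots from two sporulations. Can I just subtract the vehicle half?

Yes, subtraction suits this experiment.

It becomes misleading when arrested ndt80Δ cells keep making Spo11 breaks. Those breaks supply young intermediates that mature into noncrossovers (NCOs). An induced nuclease probably cuts some of them, so the vehicle culture overstates the NCO background and an unbiased enzyme appears to favor crossovers (COs). In such strains, breakage has to be stopped before induction.

Your Spo11 is catalytically dead, and your only cut site is used up hours before you add estradiol. With the early intermediates also gone, Yen1 meets a fixed pool of junctions. You can proceed with the samples you have.

1. Quantify junctions at eight hours and in both halves afterward. Confirm that there is a measurable starting pool and that induction depletes it.
2. Express each CO and NCO band as a percentage of its lane's signal, using unsaturated exposures and the same background correction throughout. Apply your reporter's usual correction if its bands represent different fractions of the two product classes.
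3. At twelve hours, subtract vehicle COs from induced COs, and do the same for NCOs.
4. Calculate (induced CO − vehicle CO) / (induced NCO − vehicle NCO). A value near one indicates unbiased resolution, while a value well above one indicates CO bias.
5. Check the intervening samples to see that products rise as junctions fall. NCOs that appear only slowly and late could reflect Top3-dependent dissolution instead of cleavage.
6. Work out the ratio separately for each sporulation and report both values.

Two replicates at one reporter can distinguish a strong bias from little or none, so avoid interpreting a small departure from one. Describe the result as what Yen1 does to accumulated VDE-initiated junctions, since it does not measure the enzyme's contribution to normal meiosis.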